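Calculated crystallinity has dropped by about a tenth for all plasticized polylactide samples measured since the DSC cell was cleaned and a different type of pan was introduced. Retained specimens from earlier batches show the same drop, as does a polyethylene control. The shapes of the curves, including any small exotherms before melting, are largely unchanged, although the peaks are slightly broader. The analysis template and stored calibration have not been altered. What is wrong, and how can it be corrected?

The heat flow calibration most likely no longer matches the cell and pans. Cleaning can change sensor sensitivity, and different pans change thermal contact, which also explains the broader peaks. The same drop in retained specimens and polyethylene rules out a material change.

To confirm it, run indium in both pan types, each against a matching empty reference. Expect about 28.6 J/g, whereas your error would give about 26. If only the new pan reads low, the pans are responsible, and if both do, the cell has changed. If both read correctly, check the balance and pan tare, then whether the template's fixed integration limits clip the broader peaks.

Make sure the cell is dry and free of residue, the pan bases are flat after crimping, and the software has the right pan type and mass. Then recalibrate baseline, temperature and enthalpy with the new pans at your usual heating rate and purge flow. Verify with fresh indium and the polyethylene control. If recalibration won't hold, have the sensor inspected.

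Affected results can be rescaled by the ratio of true to measured indium enthalpy, obtained in the new pans before recalibrating, provided the error has been steady. Apply it to both melting and crystallization enthalpies, and rerun a few specimens to check.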